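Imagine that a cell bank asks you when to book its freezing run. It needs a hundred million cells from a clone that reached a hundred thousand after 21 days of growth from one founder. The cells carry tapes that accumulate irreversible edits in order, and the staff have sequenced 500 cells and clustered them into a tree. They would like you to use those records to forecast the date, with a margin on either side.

If growth stays exponential, the wait is ln(1,000)/r, where r is birth minus death. Double r and you halve the wait, so the staff arrive to find only about three percent of the cells they need.

You can make an error that large by keeping their topology and re-dating it with an editing model. We suspect that misplaced cells push divisions early, although evidence is limited and the bias may vary.

So infer the tree and its times together, using SciPhy with per-tape rates, unequal insertion probabilities and a 21-day origin. If you cannot afford that, stretch an order-aware UPGMA tree to a height of 21 days and fit a birth-death-sampling model on those fixed times. This requires steady, unsaturated editing, and your margin will omit tree uncertainty.

Estimate the sampling fraction as well, and compare with fixing it at 0.005, which can distort r. Before booking, ask whether exp(21r) is near a hundred thousand and ln(2)/r is a believable doubling time. Only then convert both ends of your interval into dates.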